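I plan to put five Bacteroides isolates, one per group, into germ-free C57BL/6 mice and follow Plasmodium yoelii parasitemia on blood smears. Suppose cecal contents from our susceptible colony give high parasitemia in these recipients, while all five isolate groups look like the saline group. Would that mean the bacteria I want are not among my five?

I couldn't conclude that. In this infection, germ-free mice can acquire susceptibility from whole contents yet fail to respond to a Bacteroides isolate that restores it in vancomycin-treated mice of the susceptible colony. Missing partner bacteria are probably why, though dosing, engraftment or host differences could also explain it.

I need to check that vancomycin makes our colony resistant and depletes my candidates. If so, I'll stop the drug, gavage each isolate daily before challenge, and compare with untreated and antibiotic-only colony mates. All five stay on my list for that test.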